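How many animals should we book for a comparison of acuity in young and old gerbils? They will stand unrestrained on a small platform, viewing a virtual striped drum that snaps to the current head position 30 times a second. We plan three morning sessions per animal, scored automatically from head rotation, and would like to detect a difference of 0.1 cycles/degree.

Any sample size will rest on what those sessions measure, and in yours the stimulus responds instantly to an animal that can respond right back. Such a pair can get locked in an exchange, each movement bringing a correction and each correction another movement.

With mice, a fast-moving drum center can produce bouts of agitation, probably because the bars that abruptly widen look like an approaching threat. I don't know that gerbils do this, but it is reasonable to suspect. Bouts would eat into stripe following, adding scatter and possibly lowering thresholds. If young animals startle more, their advantage could be hidden, and extra gerbils would not remove that bias.

Book a tuning pilot before the main cohort. Slow the drum's center intentionally, beginning with a running mean of 20 frames, and leave both the rotation and the head angles used for scoring out of it. With live gerbils of each age, inspect the head and center traces for jerks and shifts that alternate. Increase the window until there are no such bouts, and hold it constant across ages. Then estimate the between-animal standard deviation at that setting, and calculate your numbers from it.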